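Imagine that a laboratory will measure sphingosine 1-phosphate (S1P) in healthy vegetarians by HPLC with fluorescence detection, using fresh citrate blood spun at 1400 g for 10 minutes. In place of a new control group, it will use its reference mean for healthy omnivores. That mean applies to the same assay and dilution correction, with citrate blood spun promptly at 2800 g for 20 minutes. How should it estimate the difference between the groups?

A direct ratio of the means would credit diet with any effect of centrifugation. Nor must the harder spin read lower: in healthy citrate plasma, a long, hard spin slightly exceeds a moderate one that removes most platelets. The direction is inconsistent across labs, so it must be estimated locally.

Model a reading as donor level × protocol effect × measurement error. Dividing one donor's blood between the protocols makes the donor level cancel:

ln(new/reference) = ln(new protocol effect/reference protocol effect) + noise.

Averaging over several donors reduces the noise, and exponentiating restores the ratio:

factor = exp(mean(ln(new/reference))).

The factor belongs to the exact preparations compared, so count platelets in these split samples before adopting it. If the moderate spin leaves many, add a 10-minute, 15,000 g spin of the separated plasma before freezing and collect new pairs. If it leaves few, accept the spin and the factor, whatever its value. Prepare the vegetarians' plasma by that final protocol, and divide their mean by (factor × omnivore reference mean).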